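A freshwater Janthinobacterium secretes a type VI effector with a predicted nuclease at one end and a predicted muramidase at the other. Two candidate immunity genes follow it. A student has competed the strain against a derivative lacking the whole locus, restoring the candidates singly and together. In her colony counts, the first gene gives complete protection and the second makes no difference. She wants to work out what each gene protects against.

Consider what produces a fall in prey counts. A domain must be delivered, be active, meet a susceptible cell and escape neutralization. Deleting immunity addresses only the last condition. If kin resist the muramidase for another reason, the counts will be identical whether the second gene neutralizes it perfectly or does nothing. Secretion checks and catalytic mutants cannot separate those possibilities. Such resistance has few documented examples, and its frequency is unknown.

It follows that the prey must change. Find a susceptible species by expressing each domain in, say, laboratory E. coli, directing the muramidase to the periplasm.

Foreign prey also lack immunity to the attacker's other effectors, so the attacker must change too. Delete all its antibacterial effectors, retaining immunity and structural genes. Confirm that it still secretes Hcp but kills no more than a secretion-deficient mutant.

Finally, attribution requires separating the domains. Supply empty vector, the full effector or either truncation with its secretion domain intact, and verify secretion. Compete these against both species carrying neither, either or both candidates. Compare log counts within species, assigning a pair wherever only one gene blocks a truncation.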